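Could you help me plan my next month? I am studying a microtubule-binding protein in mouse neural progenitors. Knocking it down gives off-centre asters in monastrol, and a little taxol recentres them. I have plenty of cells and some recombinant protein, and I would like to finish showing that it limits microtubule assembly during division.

First determine direction independently, because losing a protein that builds microtubules can also give off-centre asters that taxol corrects. So far, you have shown involvement in spindle dynamics.

Ice control and knockdown progenitors for an hour, rewarm them, and measure prometaphase spindle volumes from time zero onward. Then compare tubulin polymerisation with and without your recombinant protein, confirming filaments microscopically. If knockdown delays recovery and the protein drives polymerisation, call it an assembly promoter.

Support for this warning is limited and reports conflict, so let these tests check whether it applies to progenitors.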